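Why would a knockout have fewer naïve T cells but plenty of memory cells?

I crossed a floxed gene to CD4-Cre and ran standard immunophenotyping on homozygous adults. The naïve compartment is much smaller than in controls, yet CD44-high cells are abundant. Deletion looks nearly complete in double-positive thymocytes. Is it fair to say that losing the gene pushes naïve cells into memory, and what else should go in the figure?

You first need the genotype of those CD44-high cells. Even deletion above 99% leaves some intact cells. If mutants dwindle and proliferate poorly, these escapees multiply, raise CD44, and can become almost an entire subset. Thymic PCR will still look excellent, and memory markers cannot tell the two apart.

The essential panel is genomic PCR for floxed and deleted alleles in sorted naïve, CD62L−CD44+, and CD62L+CD44+ cells. Include CD4 and CD8 cells from young and aged mice, even where frequencies look normal. How often outgrowth occurs across genes is unknown, and its timing and lineage vary, so establish your own pattern.

If both bands appear, measure the floxed exon by qPCR relative to an unaffected locus and Cre-negative floxed cells. With r = 2^(−ΔΔCt), the share of cells carrying an intact copy is between r and min(2r, 1). Remove that share from your absolute counts.

An undeleted population shows that mutants fail to persist or compete, though it cannot separate poor survival from poor division. A fully deleted one keeps your idea open. Until you know, describe only the surface phenotype.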